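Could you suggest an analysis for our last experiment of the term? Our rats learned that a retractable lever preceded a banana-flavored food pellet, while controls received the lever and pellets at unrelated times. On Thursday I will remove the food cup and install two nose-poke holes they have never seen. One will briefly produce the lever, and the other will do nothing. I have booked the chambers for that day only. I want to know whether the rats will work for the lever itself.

Thursday's session is a reasonable plan. I would ask for about four daily tests if the lever had predicted ethanol, because preference can then appear only in some later sessions, and only in rats that engaged the lever during training. That delay comes from one laboratory, and exploration of new holes is an unproven explanation. Your lever predicted food, and other laboratories commonly detect that effect in one session with no habituation described.

Counterbalance the active side and deliver no pellets. Present the lever for 2.5 seconds after each of the first three active pokes, then after every two on average. Run for 30 minutes from the first active poke, or stop at 60 minutes if there is none.

Subtract inactive from active pokes for each rat, then subtract the control mean from the paired mean. Test this as the interaction of group and aperture. A reliably positive value shows that pairing made the lever a reinforcer. Results vary among laboratories, so check the raw counts and confidence interval in your own data, then report as usual.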